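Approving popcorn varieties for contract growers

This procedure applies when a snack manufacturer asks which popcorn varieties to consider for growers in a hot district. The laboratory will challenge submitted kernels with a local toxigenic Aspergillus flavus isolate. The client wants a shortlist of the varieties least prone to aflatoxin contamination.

1. Incubate inoculated, intact living kernels for five days at both 31°C and 35°C, in triplicate. Resistance at the standard 31°C can vanish at 35°C. This is known from a single maize accession and isolate, so popcorn needs checking.
2. Include a susceptible variety at both temperatures to show what failure looks like.
3. Assay aflatoxin in every flask, because sporulation can stay slight while toxin reaches susceptible levels.
4. Shortlist varieties that remain low at 35°C while the susceptible one is high. Exclude those that jump toward it.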